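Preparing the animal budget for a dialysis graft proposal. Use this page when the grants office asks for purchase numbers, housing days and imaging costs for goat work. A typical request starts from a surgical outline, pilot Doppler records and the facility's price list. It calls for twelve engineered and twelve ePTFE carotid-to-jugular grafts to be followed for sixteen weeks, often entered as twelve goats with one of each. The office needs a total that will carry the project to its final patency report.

1. Settle the design before pricing it, and default to one graft per goat. Twenty-four grafts then need twenty-four animals, before routine spares. Halving the order by using both sides puts both jugulars at risk. Either material can narrow the venous outflow in about four weeks, and with no healthy jugular left, brain edema may force euthanasia and end both observations.

2. Randomize material and side, with six left and six right per material. Leave the opposite vein untouched, or cost a sham operation if required. Confirm that the numbers can support a patency comparison, because small groups establish only feasibility.

3. Where two grafts per goat cannot be avoided, purchase n/(1 − p) animals for n completers. With a provisional loss fraction p of one third, twelve pairs require eighteen goats. Agree on neurological humane endpoints, and hold the main order until a small first group is safely beyond four weeks.

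4. Fund weekly imaging of the grafts and both outflow veins, plus veterinary cover. Bilateral narrowing endangers the brain and needs prompt review and extra checks even when flow is good. Head swelling, dullness, head pressing, ataxia, blindness or seizures require emergency attention without waiting for occlusion.

5. Include histology of the venous anastomosis and outflow vein, since neointimal overgrowth can be mistaken for thrombosis. Allow for brain examination after every early death.

6. Recompute any pilot patency figure using all implanted grafts before basing numbers on it. Removing animals lost to stenosis inflates patency and can leave the project underfunded.

7. State the uncertainty in the justification. The loss rate is poorly established, and results differ among laboratories, so check p against your own records and update it. The single-graft design and scan schedule are untested precautions, and the grafted vein can still narrow.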